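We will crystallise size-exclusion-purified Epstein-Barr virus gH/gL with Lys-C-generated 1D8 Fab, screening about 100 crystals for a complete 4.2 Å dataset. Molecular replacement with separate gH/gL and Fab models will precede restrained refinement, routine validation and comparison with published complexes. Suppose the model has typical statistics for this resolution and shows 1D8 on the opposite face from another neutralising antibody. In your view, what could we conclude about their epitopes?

At 4.2 Å, domains and helices are recognisable, but most side chains are poorly defined, and molecular replacement phases carry bias from the search models. The natural question is whether the Fab could have been put in the wrong place altogether.

That is unlikely here. A Fab is about 50 kDa, roughly a third of the complex, and placing so large a body depends on the low-resolution reflections that a complete dataset measures well. A grossly misplaced Fab would give poor density, leave a large unexplained volume elsewhere and keep the free R factor high. Searching separately also means that no binding position was assumed. For the error to survive, a false solution would have to pack sensibly, present its antigen-binding loops to gH/gL and still refine to typical statistics. The realistic coordinate errors are of the order of an ångström, or several in loops, whereas opposite faces are tens of ångströms apart.

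The structure would therefore support the conclusion that 1D8 and the other antibody recognise distinct, non-overlapping epitopes, and that gH/gL has at least two separate sites vulnerable to neutralisation. You could identify the domains bound and outline the 1D8 footprint, although individual hydrogen bonds and side-chain contacts are beyond this resolution. If the superposed Fabs do not clash, simultaneous binding is a reasonable prediction, and the pair would be sensible candidates for use in combination.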